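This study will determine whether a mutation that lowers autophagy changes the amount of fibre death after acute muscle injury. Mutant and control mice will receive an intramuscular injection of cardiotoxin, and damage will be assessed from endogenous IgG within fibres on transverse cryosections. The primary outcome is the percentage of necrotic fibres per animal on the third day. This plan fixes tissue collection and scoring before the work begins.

IgG uptake alone will not define necrosis. In injured muscle with reduced autophagy, fibres over most of the section may become permeable yet apparently survive, inflating estimated death in that group by tens of percentage points. Internalised dystrophin or nNOS cannot confirm death, since both also occur in these fibres.

1. We will collect muscles on days 3 and 6, together with uninjured controls of each genotype.
2. We will label IgG, nuclei and laminin, and stain adjacent sections with H&E and for embryonic myosin and dystrophin. Primary antibodies will be non-mouse, so that endogenous IgG cannot imitate their signal. Entire sections will be imaged.
3. Each genotype's uninjured controls will define its IgG threshold and normal fibre size.
4. A blinded observer will make the central distinction. IgG-positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate will be called leaky. Positive fibres surrounded or invaded by infiltrating cells, usually small or irregular, will be called necrotic. Normal-looking negative fibres will be called undamaged. Regenerating and ambiguous fibres will each be tallied separately.
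5. For each mouse, percentage necrotic will equal 100 × necrotic fibres / all fibres in the section. Percentage leaky will be calculated likewise.
6. We will also report infiltrated lesion area and necrotic fibre density within it, recognising that higher density could mean more death or slower clearance.
7. We will assess the corresponding region on day 6. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin will support survival. Small, centrally nucleated fibres expressing embryonic myosin will indicate replacement. Loss of IgG alone fits either outcome.

Evidence for this leakiness comes from one mouse line, with survival inferred from separate animals, so we will check for it without assuming it. If positive fibres occur only within the infiltrated lesion, conventional counting will suffice.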